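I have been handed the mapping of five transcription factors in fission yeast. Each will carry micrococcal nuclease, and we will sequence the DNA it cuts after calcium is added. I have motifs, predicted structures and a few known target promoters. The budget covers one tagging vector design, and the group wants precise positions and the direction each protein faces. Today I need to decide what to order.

Above all, I will keep about 33 residues, including 3×FLAG, between factor and nuclease. Eight looks more precise, but may sharpen nothing and can eliminate cutting, probably through insufficient reach. For direction, I will tag whichever terminus lies nearest DNA, trying the other if both flanks are cut. Sites and orientation will come from roughly 30-second digests, and late peaks with poor motifs will need independent confirmation. This default rests on a few budding yeast proteins, so I will first check each fusion at our known promoters against random regions.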